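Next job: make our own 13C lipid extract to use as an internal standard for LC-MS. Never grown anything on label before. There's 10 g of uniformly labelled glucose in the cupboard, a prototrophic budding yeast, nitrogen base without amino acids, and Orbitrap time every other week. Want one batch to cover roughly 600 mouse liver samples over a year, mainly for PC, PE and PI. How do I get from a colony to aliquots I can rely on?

Grow one batch with labelled glucose as the only carbon source, pool the extract and freeze single-use aliquots. The catch is that S. cerevisiae makes mainly 32- and 34-carbon phospholipids with one or two double bonds, so liver's polyunsaturated species will have no labelled match. Normalise by class, ideally using HILIC, where each class elutes together.

- Rehearse with ordinary glucose and use your first Orbitrap slot to check yield.
- Filter-sterilise 6.7 g/L nitrogen base containing ammonium sulfate with 10 g/L labelled glucose. Grow a colony in 5 mL, then transfer 0.5 mL into 500 mL, which makes unlabelled carryover negligible and saves nearly half your glucose.
- Shake in two 2 L flasks at 30 °C and 200 rpm. Harvest as growth first slows, at roughly 20 to 24 hours, and wash in cold water. Expect around 0.5 g dry weight and 10 to 20 mg of phospholipid.
- Bead-beat cold in methanol, then extract twice in glass with 2:1 chloroform/methanol. Wash with 0.9% saline, since plain water loses more PI.
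- Run the extract alone to check enrichment and signal at your analyte masses. With 99% label, only about two thirds of a typical PC is fully labelled, so a sizeable peak one mass unit lower is normal.
- Titrate into pooled liver, aiming for major standard peaks within tenfold of your analytes, and confirm you have 900 doses to allow for QCs and repeats.
- Dispense one extraction day's supply per glass vial, cap with PTFE liners under argon and store at −80 °C. Warm and mix before opening.

Spike samples before extraction and run pooled liver QCs in every batch, watching labelled lyso-PC for degradation. For concentrations, calibrate against a commercial standard for each class.

If you use reversed phase, add a deuterated mix spanning several chain lengths and unsaturations, such as UltimateSPLASH ONE, which is also your fallback. Pichia is better if you need species containing 18:2 or 18:3, though it still lacks 20:4 and 22:6.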